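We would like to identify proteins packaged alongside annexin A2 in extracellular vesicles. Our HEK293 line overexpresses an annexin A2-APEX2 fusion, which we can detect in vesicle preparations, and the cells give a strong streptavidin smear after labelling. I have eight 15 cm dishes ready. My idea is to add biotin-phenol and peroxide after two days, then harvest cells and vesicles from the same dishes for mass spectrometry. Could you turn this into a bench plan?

Make one essential change: pellet the vesicles before labelling them. Adding reagents to the dish can label cells strongly yet leave the vesicle lane blank, even with the fusion packaged. Concentrating afterwards does not rescue it. Dilution is the suggested cause, although cells or medium might also consume peroxide or quench radicals.

1. Condition medium containing vesicle-depleted serum for about 48 hours. Remove it before adding any labelling reagent, and label the cells separately.
2. Spin the medium at 300 × g for 10 minutes, then 2,000 × g for 20 minutes. Skip the 10,000 × g spin if you want larger vesicles too.
3. Concentrate about tenfold by ultrafiltration. Divide into sample and control, and pellet both by polymer precipitation.
4. Cover each unlysed pellet with 500 µM biotin-phenol for 30 minutes. Give only the sample 1 mM H2O2 for one minute. Change solutions very gently so that the pellets stay put.
5. Quench and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide. Lyse in RIPA containing these quenchers.
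6. Blot about 25 µg per lane with streptavidin-HRP, looking for a smear well above the control. Confirm that the fusion, Alix and CD81 are present and calnexin is absent. If the fusion is scarce, check for pellet loss and start with more medium.
7. Take both lysates through streptavidin capture, since polymer also brings down contaminants. Look for strong eluate signal and faint flow-through before submitting both for mass spectrometry.

Read enriched proteins as candidates for co-packaging. The roughly 20 nm labelling radius spans much of a small vesicle, so hits need not bind annexin A2.

The evidence for this order is narrow and qualitative, with no established minimum vesicle concentration. Let your own blot in step 6 decide whether to proceed.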